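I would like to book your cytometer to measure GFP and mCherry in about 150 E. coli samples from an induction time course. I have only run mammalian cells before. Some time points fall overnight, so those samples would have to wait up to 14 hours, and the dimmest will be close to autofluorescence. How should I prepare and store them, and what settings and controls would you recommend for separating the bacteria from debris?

I'd stop every sample by diluting into PBS with a translation inhibitor your strain is sensitive to, such as 2 mg/mL kanamycin. Allow an hour at 37 °C for fluorophore maturation, then refrigerate in the dark. Beforehand, compare a few samples fresh and after 14 hours.

Run about a million cells per mL in 0.2 µm filtered PBS at low flow, collecting 30,000 events. Use logarithmic scales and trigger on side scatter, setting the threshold with buffer and cells, since fluorescence triggering would lose your dimmest bacteria. Use 488 nm excitation with 530/30 for GFP and 561 nm with 610/20 for mCherry.

Bring nonfluorescent, uninduced and single-colour controls, treated identically. A separate SYTO-stained aliquot will confirm your bacterial gate. Book a short pilot, then about four hours.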